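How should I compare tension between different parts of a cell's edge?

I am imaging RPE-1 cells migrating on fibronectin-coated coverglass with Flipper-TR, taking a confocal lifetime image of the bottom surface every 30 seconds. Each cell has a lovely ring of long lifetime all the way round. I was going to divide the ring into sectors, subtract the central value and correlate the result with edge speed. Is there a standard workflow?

A bottom-plane image collects light from two kinds of membrane. The interior is adhered to glass, while the outline also includes free membrane curving up through the slice. Adhered membrane reads about 0.25 ns shorter, which best explains a 1–2 µm ring even around still or retracting edges. The ring does not need actin, so your subtraction would make every sector look tense. Protrusion shows up further in, as a roughly linear decay over about 10 µm.

Here is what I would do.

1. Keep your movies, and add a plane roughly 3 µm up. Segment the plasma membrane there to find your own top-bottom offset.
2. Sort sectors into advancing, quiet and retracting, with cutoffs at ±0.2 µm/min.
3. For each class, average lifetime by distance from the outline, going 10 µm or more if the cell allows. At 5 µm you are still on a protrusion's slope.
4. Do the same after freezing actin dynamics with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. This is the key control, and the distance at which it levels off is your ring width.
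5. Compute Δτ(d) = τ_untreated(d) − τ_arrested(d). Shapes need to match, and this works most reliably on micropatterns.
6. Compare slopes and absolute lifetimes inward of the ring. If you lack matched controls, leave the first 2 µm out of your fits.

Expect a long decline behind advancing edges and a low plateau behind retracting ones, which average roughly 0.15–0.3 ns lower. Quiet edges probably show little besides the ring, but that is less certain, so inspect yours. Those that ruffle in place can keep a longer gradient, and slow cells give weaker gradients overall.

To confirm, check that arrest abolishes the long slope but leaves the ring and the offset. CK-666 at 85 µM should reduce both lifetime and gradient. Finally, lipid composition affects the probe too, so quote tension values only after calibrating in your own cell type.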